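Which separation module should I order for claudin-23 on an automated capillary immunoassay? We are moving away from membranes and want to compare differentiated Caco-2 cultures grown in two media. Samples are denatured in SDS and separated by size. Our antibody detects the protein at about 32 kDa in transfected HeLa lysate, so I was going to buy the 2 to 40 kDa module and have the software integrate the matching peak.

Order the 12 to 230 kDa module, and leave the peak unassigned for now. Some claudin assemblies withstand SDS, and anything that stays assembled will migrate as a larger species in a capillary too. On gels, endogenous claudin-23 from T84 colonic cells can run around 130 kDa, even though HeLa transfectants give 32 kDa. With the narrow module, cultures full of the protein could look negative.

Make your first run an identification run. Include Caco-2 cells with a non-targeting control and two independent claudin-23 knockdowns. Grow them to the same stage, because expression rises with differentiation. Keep HeLa only as an antibody check and monomer marker. Inspect the complete trace, then set integration windows around the peaks that shrink with both knockdowns. Verify by microscopy that junctional signal drops as well.

Look near 130 kDa, but don't rely on it. That value comes from just one line and antibody, and apparent sizes can differ between capillaries and gels. Report the size you observe together with your sample preparation.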